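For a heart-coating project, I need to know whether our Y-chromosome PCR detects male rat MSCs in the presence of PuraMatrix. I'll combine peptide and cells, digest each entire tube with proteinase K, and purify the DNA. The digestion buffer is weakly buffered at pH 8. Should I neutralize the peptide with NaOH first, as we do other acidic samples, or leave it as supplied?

Neutralizing does set this material early, which matters when it has to carry living cells and hold together on tissue. In heart coating, NaOH clumps the peptide and increases MSC death. Sonicating the clumps restores viability but gives a coat that is lost within an hour, probably because it needed to finish assembling in place. That is why coats are mixed unneutralized in HBSS, at 0.8–1.0%.

Your whole tube goes into the digest, however. Clumps may form and cells may die, but a freshly dead cell contributes the same Y chromosome as a live one, and nothing has to stick anywhere. Neutralize as usual, which spares your weak buffer the acid load, then add the cells, digest, purify and run the PCR.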